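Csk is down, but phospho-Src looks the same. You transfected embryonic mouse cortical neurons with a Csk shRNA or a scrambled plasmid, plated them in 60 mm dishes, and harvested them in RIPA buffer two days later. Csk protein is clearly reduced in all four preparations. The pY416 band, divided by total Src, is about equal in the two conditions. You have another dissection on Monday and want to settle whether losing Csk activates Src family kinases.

Biotinylate the surface of the next cultures before lysis, and measure pY416 on the kinases that come down with the labeled proteins. Csk acts mainly at the plasma membrane, while Fyn also sits in perinuclear compartments with little Csk. That unaffected pool probably masks the response in your lysates, and dividing by total Src cannot remove it.

1. Handle knockdown and scrambled dishes in pairs. Rock the intact cells for 30 minutes at 4°C in PBS with 0.5 mg/mL sulfo-NHS-biotin.
2. Wash twice with 50 mM glycine in PBS.
3. Scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. Leave out SDS, because the kinases carry no biotin and must stay attached to their surface partners.
4. Keep on ice for an hour, sonicate, and spin at 5,000 × g for five minutes at 4°C. Save some supernatant as input.
5. Mix the rest with streptavidin-Sepharose for an hour at 4°C. Wash well with 50 mM Tris, 150 mM NaCl and 2 M urea.
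6. Boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT. Blot for pY416 on one membrane, using constant proportions and unsaturated loads.
7. Calculate R = pull-down pY416 / input pY416. Divide each knockdown R by its paired control R, and compare these values with one by a one-sample t test.

Report both signals too. A stronger pull-down band over a steady input supports local activation. Include a no-biotin dish, a cytosolic marker and a streptavidin blot, and probe for total Src and Fyn to check for recruitment. Do not normalize to L1-CAM or N-cadherin, whose surface levels can rise with activation.

The antibody cannot tell Src from Fyn, and only kinase that stays bound is recovered. Evidence for the approach is narrow, so run a pilot to set your replicate number.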